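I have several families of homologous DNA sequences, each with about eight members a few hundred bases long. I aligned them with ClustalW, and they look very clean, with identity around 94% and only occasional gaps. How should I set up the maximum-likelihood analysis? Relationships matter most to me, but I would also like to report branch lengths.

Start with gaps as missing data for relationships, and consider a column-by-column indel model separately for branch lengths.

The indel model looks better on true alignments, but ClustalW compresses columns, turning gaps into mismatches between unrelated bases. The model assumes each column is homologous and contains at most one insertion, so it fits false histories. Even at your identity, it can end up a few percent behind on topology. Identity and gap content may barely register the damage.

Here is how to decide for your families.

1. Tabulate gap lengths. The model counts a long gap as many events. Even with perfect alignment, mostly three-base gaps can nearly cancel its topological gain, and a long tail can reverse it. Both also harm branch scores.

2. Simulate similar families on known trees, keeping the true alignments.

3. Strip the gaps and realign with your exact ClustalW settings. This step matters most. Tune the simulation until identity and gap content match yours after realignment, because compression can hide gaps.

4. Run both methods on both versions, and record how often each finds the correct topology.

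5. From those rates, calculate 100 × (indel − missing) / max(indel, missing). Bootstrap over simulated trees for an interval. Choose from the realigned result, with positive values favoring the indel model.

6. Scale true and inferred trees to a mean branch length of one and compare branch score distances. With short gaps, the indel model may stay roughly a tenth better here.

The indel model can also win narrowly on topology when substitutions are very scarce and gaps about as common, around 2% each. Margins that small say little about any one family.

This advice has a narrow basis in small simulated trees. It does not establish the ranking for curated structural alignments, phylogeny-aware aligners, multi-residue indel models, or joint inference of alignment and tree.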